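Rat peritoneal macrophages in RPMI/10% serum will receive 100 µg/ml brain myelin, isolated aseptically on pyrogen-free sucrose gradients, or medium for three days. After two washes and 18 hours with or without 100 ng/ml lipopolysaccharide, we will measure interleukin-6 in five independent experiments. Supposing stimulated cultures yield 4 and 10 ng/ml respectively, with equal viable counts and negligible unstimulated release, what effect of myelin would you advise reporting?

Myelin-treated cultures release 4 ng/ml against 10 ng/ml in controls, a 60% reduction. Equal viable counts exclude cell loss as the explanation, and negligible unstimulated release shows that myelin alone is not sustaining interleukin-6 production.

Endotoxin carried in with the myelin could induce tolerance over three days, and quiet unstimulated cultures would not exclude that, because early cytokine is washed away. However, substantial tolerance would need roughly 0.1–1 ng/ml, or 1–10 ng per milligram of myelin. Healthy brain processed aseptically on pyrogen-free gradients offers no likely source of that much.

Residual myelin might also bind the lipopolysaccharide challenge, but two washes remove most free material, and 100 ng/ml in serum is ordinarily near saturation. The remainder would have to sequester nearly all of the dose to produce this decrease, which is unlikely.

The appropriate report is that three days of myelin pretreatment reduced lipopolysaccharide-induced interleukin-6 release from rat peritoneal macrophages by about 60%, from 10 to 4 ng/ml, without reducing viable cell number or inducing appreciable release on its own during the 18-hour collection.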